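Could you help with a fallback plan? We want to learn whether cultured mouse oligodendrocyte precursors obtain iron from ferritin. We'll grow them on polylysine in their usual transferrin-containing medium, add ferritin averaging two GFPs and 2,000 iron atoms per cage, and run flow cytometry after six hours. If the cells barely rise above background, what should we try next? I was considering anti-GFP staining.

Before ordering antibody, consider how little signal a successful delivery would produce. When a particle packs thousands of nutrient atoms behind a couple of reporters, cells can be well supplied and still look empty. An attached reporter can also interfere with docking, so that the particle you follow behaves unlike the natural one.

You would get one GFP per thousand iron atoms, and a flat histogram could persuade you to abandon a real supply route. Staining might recover a faint signal, but it can't reveal uptake that the tag has prevented.

In the fly prothoracic gland, ferritin-GFP can go undetected although ferritin apparently provides iron, possibly for either reason. For your cells that is only a suspicion, so test next whether untagged ferritin corrects an iron shortage. Deplete them mildly with deferoxamine, wash it out, and check with fluorescent dextran that endocytosis continues. In medium without serum or transferrin, offer loaded ferritin, iron-free ferritin, heat-denatured loaded ferritin, matched free iron, or nothing. Measure transferrin receptor mRNA, which rises during iron shortage, starting at about a day. If ferritin itself is a source, the intact loaded form should bring that transcript down. If free iron does equally well, leakage remains possible, so check that a protein-free filtrate of ferritin incubated in medium fails to rescue.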